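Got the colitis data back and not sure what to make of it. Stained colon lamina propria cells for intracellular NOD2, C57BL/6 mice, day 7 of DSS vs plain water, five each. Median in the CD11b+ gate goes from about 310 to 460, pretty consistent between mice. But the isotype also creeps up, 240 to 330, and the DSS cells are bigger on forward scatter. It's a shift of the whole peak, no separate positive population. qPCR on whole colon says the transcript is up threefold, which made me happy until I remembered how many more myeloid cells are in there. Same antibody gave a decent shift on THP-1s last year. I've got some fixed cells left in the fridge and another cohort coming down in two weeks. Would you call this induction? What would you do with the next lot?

I wouldn't call it induction yet. Subtracting the isotype gives 70 versus 130, but the ratio to isotype barely moves, from 1.3 to 1.4. Bigger, more autofluorescent cells could explain that, especially as DSS fills the CD11b+ gate with monocytes and neutrophils. The qPCR has the same composition problem, and a shift on human THP-1s doesn't establish specificity in mouse.

First, reanalyse your files, comparing NOD2 and isotype within matched scatter gates for each mouse. Run the leftover cells unstained to see how much is autofluorescence. If the difference disappears at matched size, you have little evidence for induction.

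For the next cohort, add Ly6G, Ly6C, CD64, MHCII and Siglec-F alongside CD45, CD11b and a viability dye, so you compare like with like. Use Fc block, titrate the antibody and choose a far-red fluorophore. The decisive control is Nod2 knockout cells, ideally from inflamed colon, although borrowed knockout marrow macrophages would be a useful test within your two weeks. If they stain like wild type, drop the antibody.

I'd also sort monocytes and macrophages from each mouse straight into lysis buffer for Nod2 qPCR, aiming for 5,000 to 20,000 cells each. A rise within a matched population would support transcriptional induction even if the antibody fails, so make that the priority.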